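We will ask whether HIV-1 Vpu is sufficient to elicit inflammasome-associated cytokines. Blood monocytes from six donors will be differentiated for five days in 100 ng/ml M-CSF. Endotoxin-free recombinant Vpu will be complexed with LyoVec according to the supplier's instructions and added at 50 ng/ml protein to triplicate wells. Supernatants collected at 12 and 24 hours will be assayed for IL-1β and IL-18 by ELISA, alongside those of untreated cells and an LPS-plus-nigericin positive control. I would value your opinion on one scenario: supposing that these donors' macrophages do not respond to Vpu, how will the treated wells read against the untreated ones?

If Vpu is inactive, any difference from untreated cells must come from the material delivered with it. The main candidate is LyoVec, since cationic lipids can disturb lysosomes and activate NLRP3. Appreciable IL-1β release, however, requires both induction of pro-IL-1β and activation of caspase-1. Resting M-CSF macrophages contain very little of that precursor, and endotoxin-free protein supplies no obvious priming signal. LyoVec at its recommended dose is generally well tolerated and is unlikely to provide both signals.

IL-18 deserves separate thought because its precursor is already present in resting cells. Lipid toxicity could release some, but a clear rise would require substantial inflammasome activation or cell death. Neither is likely with the small amount of carrier used here over 24 hours.

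The treated wells should therefore read essentially like the untreated wells at both 12 and 24 hours, with IL-1β near or below the detection limit and IL-18 at a low baseline. LPS plus nigericin should raise both clearly, confirming that the cells can respond. A LyoVec-only well would help attribute any positive result to Vpu, but its absence does not change this prediction.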